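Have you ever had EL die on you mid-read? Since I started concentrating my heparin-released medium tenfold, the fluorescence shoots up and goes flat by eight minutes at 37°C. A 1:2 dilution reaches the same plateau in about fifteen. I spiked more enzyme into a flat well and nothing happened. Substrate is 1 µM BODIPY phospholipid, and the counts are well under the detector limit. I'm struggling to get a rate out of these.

Your enzyme is almost certainly fine, and you're running out of substrate. Half the enzyme reaches the same plateau in about twice the time, and fresh enzyme does nothing. Dying EL would give a lower plateau on dilution and restart with the spike. To confirm, add another 1 µM substrate to a flat well and watch it climb again.

Try the concentrate at 1:10, 1:20 and 1:40, or go back to unconcentrated medium. Dilute in matching mock medium to keep heparin and background protein constant. From your timings, 1:20 should give you roughly five to ten minutes of usable slope. Prewarm the plate and reagents, add enzyme last, and read every 20 to 30 seconds.

Fit only the first 10 to 15% of the rise to plateau, subtract the mock slope, and pick a range where halving the enzyme halves the rate. If you need to use concentrated enzyme, reading at room temperature will slow it down, though those rates won't be comparable with your 37°C data.

Keep one undiluted well on each plate. Its plateau represents complete hydrolysis of the accessible substrate, so you can express slopes as percent converted per minute and compare between days.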